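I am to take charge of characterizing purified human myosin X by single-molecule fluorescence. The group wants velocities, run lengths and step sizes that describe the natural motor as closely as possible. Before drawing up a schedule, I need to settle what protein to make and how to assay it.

The conventional route is to calculate about 2% dimer from the coiled-coil's 0.6 µM Kd, assume any dimers separate quickly, remember autoinhibition, and go directly to a forced dimer. Its flaw is that the predicted empty movie is wrong. The Kd describes a fragment, the off-rate is a guess, and the complete protein does make measurable runs when freshly diluted, even without cargo.

What I need, then, is full-length myosin X carrying monomeric mWasabi at the N-terminus, made alongside calmodulin with baculovirus. I'll hold it at roughly 10 µM and take it to 7 nM moments before it enters the chamber. My TIRF conditions will be 30 °C, pH 7.0, 50 mM KCl and 0.5 µM calmodulin. ATP will be 1 mM for velocities and distances, and 2 µM for steps.

I should see travel of around 2 µm on fascin bundles and slightly under 1 µm on lone filaments. Performance at physiological salt remains unproven, so I'll schedule the intact motor at 50 mM KCl first.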